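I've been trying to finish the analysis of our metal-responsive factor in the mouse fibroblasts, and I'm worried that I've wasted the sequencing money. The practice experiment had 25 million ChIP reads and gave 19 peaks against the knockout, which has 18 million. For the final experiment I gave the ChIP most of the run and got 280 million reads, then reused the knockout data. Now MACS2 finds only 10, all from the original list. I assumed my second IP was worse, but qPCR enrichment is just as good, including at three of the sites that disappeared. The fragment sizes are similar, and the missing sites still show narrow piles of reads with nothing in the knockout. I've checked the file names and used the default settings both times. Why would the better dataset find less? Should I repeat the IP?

Don't repeat the IP. The likeliest cause is the fifteenfold depth imbalance. MACS2 scales your ChIP down to the knockout, which can lose sites that subsampling keeps, possibly because duplicate removal caps narrow peaks while background keeps growing.

1. Before removing duplicates, draw five subsamples of 25 million reads (samtools view -b -s 42.09, changing the 42 each time) and call each against the knockout. If the sites return, depth is responsible, so keep those that recur.
2. To check completeness, call each again with -p 0.001 --scale-to large --nomodel and --extsize set to your fragment length. These lists are mostly noise, so keep peaks consistently passing irreproducible discovery rate (IDR) analysis at 0.01 across pairs. If they disagree with step 1, try other depths.
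3. If sites are still missing, try the full data with --keep-dup all, watching for PCR stacks, or --scale-to large, which amplifies control noise. Neither is a proven fix.

Subsamples share their library's artefacts, so check calls against your practice experiment, knockout track, motif and qPCR. Your reads aren't wasted, and any further money is best spent sequencing the knockout deeper.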